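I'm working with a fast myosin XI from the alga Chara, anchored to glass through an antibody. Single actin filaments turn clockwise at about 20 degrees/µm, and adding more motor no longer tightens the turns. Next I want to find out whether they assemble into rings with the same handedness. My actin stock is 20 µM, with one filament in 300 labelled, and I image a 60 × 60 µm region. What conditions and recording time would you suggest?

Dilute the actin to about 2.4 µM and adjust until roughly 15 filaments/µm² remain bound. Density is the labelled count divided by area and labelled fraction, so look for about 180 fluorescent filaments in your region.

That puts you around the start of collective motion. Using the stock neat might seem a good way to encourage collisions, but filaments must escape the streams laid down by perfusion, and close neighbours appear to hold them in. At two or three times the target, still short of saturation, expect fewer rings and roughly double the wait.

Keep your motor loading and leave out methylcellulose. Let the actin attach in ATP-free buffer, rinse, then introduce ATP and record in dim light for 15–20 minutes. Count rings after minute ten, confirming that they hold position and rotate clockwise. Their diameters will probably exceed 115/20, or about 6 µm.

Few densities have been explored, so let your chambers guide you. Persistent streams call for less actin and a check of the rinse, whereas solitary circling calls for more.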